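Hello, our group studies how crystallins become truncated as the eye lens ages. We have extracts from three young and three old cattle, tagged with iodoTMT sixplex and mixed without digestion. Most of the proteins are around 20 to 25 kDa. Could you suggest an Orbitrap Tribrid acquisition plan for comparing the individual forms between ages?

Most people would reach for stepped HCD at 30/40/50%, but that is too gentle to free reporters reliably from whole proteins. You might get believable ratios, yet six channels for just a quarter of your cysteine-containing identifications.

Instead, fragment each precursor twice, using CID at 25% normalized energy for identity and HCD at 80% for abundance. That should roughly double the number quantified, though completeness will probably reach only about 60%. These estimates come mainly from bacteria, so first inject your lens pool once and count the cysteine-containing forms with every reporter.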